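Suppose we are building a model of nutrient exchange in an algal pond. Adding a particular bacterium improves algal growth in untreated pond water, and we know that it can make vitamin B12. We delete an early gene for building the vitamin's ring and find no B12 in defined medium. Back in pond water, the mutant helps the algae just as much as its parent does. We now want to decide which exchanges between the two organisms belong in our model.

First delete a late assembly gene, such as cobS, in the same parent, and compare all three strains in pond water. Why? Many bacteria salvage precursors such as cobinamide, so our early mutant may still finish B12 there. Dropping that exchange could erase a real link from the model. Next, grow each strain with and without cobinamide, measuring B12 and algal benefit. If only the late deletion weakens the benefit in pond water, and feeding rescues the early mutant but not the late one, keep B12 in the model and add precursor uptake.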